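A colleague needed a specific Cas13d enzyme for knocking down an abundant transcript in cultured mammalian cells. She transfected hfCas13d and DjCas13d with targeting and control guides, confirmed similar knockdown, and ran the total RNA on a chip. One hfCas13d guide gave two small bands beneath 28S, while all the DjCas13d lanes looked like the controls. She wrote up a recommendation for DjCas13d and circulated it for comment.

The recommendation does not follow from these lanes. Cutting rRNA may be a preference of CasRx and its derivatives, including hfCas13d. DjCas13d can dysregulate hundreds of genes without producing any bands. The chip can therefore favor the more damaging enzyme, and it should not disqualify either candidate.

She should place both enzymes in one backbone carrying untargeted mCherry, with matching spacers and each ortholog's own direct repeat. After transfecting three or four wells per guide, she should measure fluorescence and knockdown at 48 hours. For each enzyme, retention is the background-subtracted signal with the targeting guide divided by that with its non-targeting guide. At similar knockdown, retention nearer one wins, provided the enzyme-by-guide interaction in a two-way ANOVA supports the difference.

A shared-tag blot of control wells will show whether the loser was more abundant and needs retesting at a lower dose. Loss of Cas13 protein in targeting wells is not a dependable score. Support for the reporter is limited to overexpressed targets, so a tie or a critical choice calls for RNA-seq.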